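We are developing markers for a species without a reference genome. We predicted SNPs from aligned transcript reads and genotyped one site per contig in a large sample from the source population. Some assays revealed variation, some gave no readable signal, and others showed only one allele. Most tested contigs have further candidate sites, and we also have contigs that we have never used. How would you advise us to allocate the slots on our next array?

Predicted SNPs arise wherever aligned reads disagree, so a few faulty reads or one rare haplotype can create several misleading candidates together. A single-allele result therefore counts against the whole contig. An unreadable assay probably reflects a local obstacle, such as an intron.

Give untested and failed contigs equal priority, avoiding the old oligo positions. Leave monomorphic contigs until last, whatever their design scores, and expect roughly two-thirds as many markers per assay from them. That ratio is provisional, so compare usable markers per assay across the three groups afterwards.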